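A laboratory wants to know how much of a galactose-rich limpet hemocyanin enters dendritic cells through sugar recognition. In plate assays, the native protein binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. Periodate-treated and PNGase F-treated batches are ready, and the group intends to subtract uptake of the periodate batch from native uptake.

The subtraction assumes that oxidation silences every lectin ligand. Consider where binding comes from. At low occupancy, and ignoring multivalency, a receptor's signal is roughly proportional to n × a, where n counts suitable residues and a is their accessible fraction.

Periodate cleaves vicinal diols, leaving a surviving fraction s with new accessibility a′. Therefore:

Oxidized signal / native signal ≈ s × a′/a.

For exposed terminal mannose, a is already high and s is small, so binding falls. Inner 3-substituted galactose or GalNAc lacks vicinal diols, so s approaches one. If damaging outer sugars raises its accessibility, the ratio exceeds one.

Here, then, expect mannose receptor binding to fall and MGL binding to rise, although unmasking remains an unproven explanation. PNGase F spares O-glycans and core α1-3-fucosylated N-glycans, and will probably leave MGL binding unchanged.

The subtraction could thus mix a lost uptake route with a gained one. First measure each receptor on native, mock-treated, digested and oxidized protein, using several periodate doses. Then estimate sugar-dependent uptake by competing sugars against the native protein.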